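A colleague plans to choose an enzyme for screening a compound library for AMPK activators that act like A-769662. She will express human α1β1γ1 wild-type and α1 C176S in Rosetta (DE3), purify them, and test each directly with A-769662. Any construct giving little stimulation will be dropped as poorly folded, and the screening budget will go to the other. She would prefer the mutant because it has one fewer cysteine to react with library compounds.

This rule is likely to eliminate her preferred construct for the wrong reason. C176S from this host has no detectable β1-Ser108 phosphorylation, whereas wild-type has roughly 60%, a rough guide because the levels come from separate preparations. Phosphorylated Ser108 stabilises the pocket that A-769662 occupies. She should therefore expect little stimulation of untreated mutant even though it is functional. Screening it untreated could also miss compounds that depend on the same phosphate.

She should establish function with A-769662 plus AMP, which activate untreated C176S synergistically. To compare the candidates as activated enzymes, she should first try incubating each with CaMKK2 and MgATP until both pThr172 and pSer108 level off. Mass spectrometry is the preferred check on occupancy, because the substitution could affect antibody binding. A-769662 works alone on the mutant after CaMKK2 treatment, so she can then measure a meaningful assay window for each construct.

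I recommend keeping both candidates, choosing between them after phosphorylation is matched, and screening the winner in that same state.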